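Someone testing a photoacoustic scanner would assume that PTFE tubing merely keeps the dye in place. Apparently indocyanine green can instead show up as a ring with a shifted spectrum, probably because it accumulates on the wall. What I take from this is that an overlooked surface can collect solute and contribute to the signal.

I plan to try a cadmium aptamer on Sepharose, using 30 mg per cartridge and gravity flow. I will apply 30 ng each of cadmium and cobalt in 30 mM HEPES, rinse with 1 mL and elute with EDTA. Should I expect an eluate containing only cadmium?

My ions will likewise pass far more surface than I usually think about, and even slight affinity matters at that scale. My equivalent of the wall is the support plus every backbone phosphate. I suspect both metals will stay, making cadmium recovery an overestimate of recognition.

Changing the support would still leave the DNA, which tends to bind divalent metals in dilute buffer whatever its sequence. I need a medium that prevents this. For lead aptamers, cold loading in 5 mM MgCl₂ at pH 6.0 and a 5 mL wash give about 80% recovery, against 10% on control DNA. That may not transfer to cadmium, so I will screen it among other media, requiring both cobalt rejection and little cadmium on a poly-T cartridge.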